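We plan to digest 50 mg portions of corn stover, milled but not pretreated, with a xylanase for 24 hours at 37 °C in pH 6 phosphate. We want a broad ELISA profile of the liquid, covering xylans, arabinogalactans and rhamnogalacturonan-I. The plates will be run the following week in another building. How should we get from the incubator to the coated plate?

You'll need to halt a reaction and store a mixture, and both are usually done with temperature. Ingredients rarely share one tolerance, so either step can quietly subtract what you hoped to study. People who keep mavirus-like virophages, tiny viruses that rely on a giant virus, meet this in storage: freezing the free particles reportedly destroys infectivity, though nobody knows how.

That example can't tell us which step threatens your sample. For un-pretreated grass, the evidence, though limited, points to the customary boil. Even five minutes at 95 °C can take away much of the soluble arabinogalactan and rhamnogalacturonan-I signal, making your liquid seem pectin-poor. Protein-linked glycans probably precipitate, in which case removing the solids first won't help.

Put the digests on ice for five minutes, then centrifuge at 4,000 × g for 15 minutes at 4 °C. Pass them through low-binding 0.2 µm filters, snap-freeze single-use aliquots, and store at −80 °C. Carry them over frozen, thaw on ice, and coat 300 ng of glucose equivalents per well.

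Digestion may resume as plates dry, so coat a clarified control containing soluble xylan with and without added enzyme. If enzyme lowers the signal, read xylans from a heated aliquot. Keep pectins and arabinogalactans unheated unless heated and unheated biomass controls agree.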